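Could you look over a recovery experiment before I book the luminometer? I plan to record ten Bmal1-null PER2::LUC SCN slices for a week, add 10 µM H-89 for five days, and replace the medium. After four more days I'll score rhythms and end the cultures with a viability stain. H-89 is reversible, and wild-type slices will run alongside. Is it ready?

You're relying on the drug's chemistry and on normal tissue to vouch for a rhythm that exists only through coupling. After long suppression, such a rhythm can stay off when both suggest it should be back. No one knows why. Your mutants will mostly look arrhythmic on day four, and you'd destroy them believing that they couldn't recover.

Book at least one more week. Bmal1-null slices usually need a second washout after this treatment, although wild types don't. The evidence is limited and the best spacing is unsettled, but four days is reasonable. At that point, move every insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Don't substitute extra rinses on the first day, as that's untested. Score repeated peaks after each washout, and leave the stain until the second recording is finished.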